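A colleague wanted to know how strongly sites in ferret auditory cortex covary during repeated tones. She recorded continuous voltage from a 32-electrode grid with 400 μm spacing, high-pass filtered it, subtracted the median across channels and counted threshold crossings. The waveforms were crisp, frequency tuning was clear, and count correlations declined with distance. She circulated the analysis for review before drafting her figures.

These correlations could be inflated. Median subtraction leaves locally shared background, which can trigger separate electrodes together while waveforms and tuning look normal. She should whiten across channels before thresholding. From the voltage covariance C = EΛEᵀ, form W = E(Λ + εI)^(−1/2)Eᵀ, with ε a small stabilizer. Mark whitened events beyond 3σ, re-estimate C from the unwhitened voltage without them, and apply the recomputed W throughout. Then detect at about −6σ. Evidence for this remedy is limited, so she should confirm that coincidences within ±0.5 ms approach chance (the partner's rate times 1 ms) while firing rates hold.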